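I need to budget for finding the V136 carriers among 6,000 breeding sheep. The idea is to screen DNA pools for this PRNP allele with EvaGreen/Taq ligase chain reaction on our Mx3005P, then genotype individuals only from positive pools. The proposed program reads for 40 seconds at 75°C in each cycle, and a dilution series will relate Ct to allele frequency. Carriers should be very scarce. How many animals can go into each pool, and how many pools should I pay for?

Your pool size depends on the detection limit, so cut the read hold to 30 seconds before costing anything. A 40-second hold makes wild-type DNA signal about two cycles sooner and raises that limit about threefold. You would need about three times as many pools to catch the same single carrier. The dilution series won't reveal the waste through its slope, because efficiency is unaffected.

With the shorter hold, fit the standards as Ct = a + b × log10(frequency), expressing frequency as a fraction. Measure about 25 wild-type samples, and use their mean Ct, m, and standard deviation, s, to obtain the detection limit, L = 10^((m − 3s − a)/b).

One heterozygote among N equally represented sheep gives a frequency of 1/(2N), so N must stay below 1/(2L). If L were 0.2%, for example, the ceiling would be 250 animals, and pools of 125 would leave a twofold margin.

Choose N with similar room to spare, confirm it on a genomic mixture representing one carrier, and budget for 6,000/N pools plus controls and follow-up genotyping.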